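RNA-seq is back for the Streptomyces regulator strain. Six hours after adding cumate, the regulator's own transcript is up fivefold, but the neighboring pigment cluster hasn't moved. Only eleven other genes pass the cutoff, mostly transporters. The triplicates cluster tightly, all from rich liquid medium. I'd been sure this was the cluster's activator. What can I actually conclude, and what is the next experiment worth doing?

You can conclude only that fivefold more transcript isn't sufficient at six hours in rich liquid. It could still be the activator, since nutrient repression or a missing ligand or phosphorylation could keep the cluster silent.

1. Start by growing the strain and an empty-vector control, with and without cumate, on minimal, R5 and soy flour mannitol agar. Watch for pigment for ten days, and run RT-qPCR on a core biosynthetic gene before and during aerial growth.
2. If nothing changes, check the construct's sequence and start codon, then try a stronger promoter such as kasOp*.
3. If the parent makes pigment under any condition, delete the regulator to test necessity.

Those transporters may simply be responding to cumate, so check them in the cumate-treated empty-vector control before calling them targets.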